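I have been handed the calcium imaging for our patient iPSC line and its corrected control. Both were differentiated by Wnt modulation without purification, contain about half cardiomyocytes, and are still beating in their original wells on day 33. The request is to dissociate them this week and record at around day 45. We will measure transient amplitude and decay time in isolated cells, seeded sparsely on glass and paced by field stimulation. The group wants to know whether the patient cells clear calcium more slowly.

I should replate this week and record on day 45, as requested.

The age of these cultures would worry me if the cells had to rebuild a conducting sheet. Unpurified iPSC-derived cardiomyocytes dissociated after about day 20 can form poorly connected clusters, and the resulting slow or broken waves can pass for a disease phenotype. For that kind of job I would replate on days 12-18 and let the cells age in place for at least 10 days. Here, though, I am recording isolated cells. The field stimulates each one directly, and nothing has to travel between neighbours, so there is no reason to start younger cultures.

My steps will be these.

1. I will coat glass-bottomed dishes with Matrigel and dissociate both lines on day 35, using TrypLE at 37°C. I will watch for detachment and pipette gently.
2. I will seed sparsely in RPMI/B27 with 10 µM Y-27632, remove the inhibitor the next day, and feed both lines on the same schedule.
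3. On day 45, I will load the calcium indicator and record at 37°C, keeping dye loading, illumination and pacing rate the same for both lines.
4. I will choose cardiomyocytes that touch no other cell and follow every stimulus, noting how many in each line fail to follow.
5. I will subtract background, average several steady beats per cell, and calculate amplitude as (peak − baseline)/baseline. An exponential fit to the falling phase will give the decay constant.
6. I will compare the lines across independent differentiations, since cells from one batch are not independent replicates.

If decay is consistently longer in the patient cells, I can report slower calcium clearance in the usual way.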